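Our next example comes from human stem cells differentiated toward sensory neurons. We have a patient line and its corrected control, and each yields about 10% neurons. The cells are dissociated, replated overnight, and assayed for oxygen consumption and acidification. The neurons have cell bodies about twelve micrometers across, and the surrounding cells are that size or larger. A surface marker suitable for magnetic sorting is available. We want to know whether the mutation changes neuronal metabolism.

You may remember that a culture with 10% neurons does not always need purifying. In overnight preparations of adult rat dorsal root ganglia, neurons can dominate both readouts, probably because they are enormous compared with their neighbors. There, you would wash the neurons out of sister wells and assay what remained before deciding to purify.

But look at today's sizes. These neurons are no bigger than the cells that outnumber them nine to one. We have no reason to expect them to dominate, so the ordinary reading holds, and much of the signal probably comes from other cells.

Go ahead and enrich. Sort both lines in parallel, plate them at equal density, and allow the same recovery time. Assay them on one plate with identical injections. Afterward, stain to confirm high and comparable neuronal purity, and normalize the background-corrected rates to cell counts. Repeat with independent differentiations. Any measurements you have from unsorted wells should be reported as properties of the mixed culture.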